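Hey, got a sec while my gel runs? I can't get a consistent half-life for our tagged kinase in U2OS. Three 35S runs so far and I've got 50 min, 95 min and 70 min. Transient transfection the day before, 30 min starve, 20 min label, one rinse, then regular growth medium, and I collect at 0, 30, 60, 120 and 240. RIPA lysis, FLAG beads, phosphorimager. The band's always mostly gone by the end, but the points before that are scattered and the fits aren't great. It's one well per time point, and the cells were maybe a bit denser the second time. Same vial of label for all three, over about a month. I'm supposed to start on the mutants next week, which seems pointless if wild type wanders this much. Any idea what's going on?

My best bet is well-to-well variation in transfection. With one well per time point, every point is a separate transfection, so expression differences look like decay. Transfect one dish, then split it into equal wells and label the next day at the same density each run. Overexpression can itself change turnover, so use a modest, fixed amount of DNA.

Next I'd suspect uneven recovery. Put equal TCA-precipitable counts into each IP and keep the beads in excess. To separate the two causes, blot any saved inputs and unbound fractions for FLAG. Uneven inputs point to transfection or lysis, while variable leftovers from even inputs point to the IP.

Your chase could also be tighter. Rinse twice and use warm medium with an extra 2 mM each of cold methionine and cysteine. The label has only lost about 20% in a month, which won't change a within-run half-life.

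Collect at 0, 20, 40, 60, 90, 120 and 180 minutes, with duplicates at least at zero. Fit an exponential directly to the background-subtracted values, since faint late bands distort log fits.

Get two wild-type runs to agree, then include wild type alongside every mutant. If it still wanders, make stable or inducible pools.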